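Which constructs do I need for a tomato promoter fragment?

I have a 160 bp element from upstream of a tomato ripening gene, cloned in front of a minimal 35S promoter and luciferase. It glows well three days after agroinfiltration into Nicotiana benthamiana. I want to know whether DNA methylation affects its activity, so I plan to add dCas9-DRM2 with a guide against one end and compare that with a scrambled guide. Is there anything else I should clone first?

Clone dCas9 fused to the human TET1 catalytic domain, so that you can remove methylation too. The leaf may methylate incoming T-DNA itself, leaving DRM2 little to add and making a responsive element look inert.

Also make a central guide and test each guide separately, since editing appears to be local. Within each leaf, pair targeting and scrambled guides with active TET1, catalytically dead TET1 and dCas9 alone. For each plant, calculate:

R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1).

Test log R against zero across plants. R below one means methylation supports activity, and R above one means it represses it. A similar shift with dead TET1 or dCas9 alone suggests a binding artifact.

Evidence for host methylation is thin and indirect, so bisulfite sequence the reporter with scrambled and targeting guides. Keep DRM2, plus a dead version, in case your element stays unmethylated. If it looks saturated, test added methylation in Saccharomyces cerevisiae, which has none of its own, although a negative there cannot rule out a plant response.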